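Dear colleague,

A rule of thumb preserves the conditions in which it was learned, even after we have left them.

Gene-delivery doses are meant to reach many cells. When modelling a few brain vessel malformations in newborn mice, even a seemingly low dose yields dozens, probably because each needs only a rare initiating event.

Likewise, TEV protease tolerates methionine just after its cutting site in a test tube. Inside cells, that substitution can nearly abolish cutting beside a folded domain, probably because access is already poor. Both expectations fail when moved, which brings me to your plan.

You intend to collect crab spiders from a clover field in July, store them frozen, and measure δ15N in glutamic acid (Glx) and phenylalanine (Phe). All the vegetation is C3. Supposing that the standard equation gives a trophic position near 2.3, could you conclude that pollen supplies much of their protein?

Your inherited number, like the customary dose or the test-tube tolerance, comes from elsewhere: other consumers widen the Glx−Phe difference by about 7.6‰ per step. An animal that adds less is credited with only part of a step, so you could mistake a strict carnivore for a pollen eater.

Spiders seem to add just 1.9‰, though the evidence is slim, and consequently score about 0.75 too low. Give their step a separate term, calculating position as 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89)/7.64, where 8.4 corrects for C3 plants. Your 2.3 becomes about 3.05, which a diet of herbivorous insects would explain.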